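Dear Mira,

Many preparative steps help up to a point and then start working against you. Spinning blood removes platelets that inflate plasma readings of the lipid sphingosine 1-phosphate. Spin longer and harder, though, and the reading creeps up again, possibly because squeezed red cells release their own supply.

Likewise, when bacteria pass editing DNA to other bacteria, a crowd of donors can kill recipients through repeated mating and leave fewer edited cells. These cases have no common mechanism, only a best setting short of the maximum.

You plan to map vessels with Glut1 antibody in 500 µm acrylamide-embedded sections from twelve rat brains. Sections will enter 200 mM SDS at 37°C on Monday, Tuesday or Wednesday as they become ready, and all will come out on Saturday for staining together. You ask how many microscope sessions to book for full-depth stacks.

Before booking, notice that your calendar treats extra processing as harmless. Days in detergent are your spin length or donor dose, and your sections get three to five. I suspect that you would undercount deep vessels, especially in Monday's batch, and mistake that for variation between rats.

Mouse sections treated this way can label best after one to two days and less deeply by three, probably as epitopes deteriorate. Labs report mixed results, and rat may differ. Book a pilot first, with three animals and one, two, three and five days of clearing. Stain overnight for 18–24 hours and compare Glut1 brightness against depth at identical settings. Give every section the winning duration, and schedule the imaging around that.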